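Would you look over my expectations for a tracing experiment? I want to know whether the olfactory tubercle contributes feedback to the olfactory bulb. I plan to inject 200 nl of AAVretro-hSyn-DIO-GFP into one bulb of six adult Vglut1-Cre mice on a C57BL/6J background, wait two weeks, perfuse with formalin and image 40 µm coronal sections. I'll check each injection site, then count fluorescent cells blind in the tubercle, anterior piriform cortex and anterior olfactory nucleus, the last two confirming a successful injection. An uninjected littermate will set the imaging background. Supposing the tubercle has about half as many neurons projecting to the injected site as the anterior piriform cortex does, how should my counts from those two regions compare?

Let's write down what makes a cell green. It must project to the injection site, take up the virus and express Cre to flip the DIO cassette. Our counts mirror the projection ratio only if the last two factors cancel between regions.

Uptake of AAVretro varies with cell type and could skew the ratio, but Cre is the much larger difference. Piriform and anterior olfactory nucleus projection neurons are glutamatergic and express Vglut1. The tubercle is ventral striatum, and its projection neurons are GABAergic and essentially lack Vglut1. They could take up plenty of virus and stay dark. Both positive controls would still look excellent, so they cannot warn us.

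We should therefore expect many piriform cells and almost none in the tubercle, far below the one-to-two ratio, even if the supposed projection exists. Any stray cells would probably reflect the piriform border or leaky expression. To test the question, we should use Cre-independent AAVretro-hSyn-GFP, ideally backed by cholera toxin B to cover viral tropism.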